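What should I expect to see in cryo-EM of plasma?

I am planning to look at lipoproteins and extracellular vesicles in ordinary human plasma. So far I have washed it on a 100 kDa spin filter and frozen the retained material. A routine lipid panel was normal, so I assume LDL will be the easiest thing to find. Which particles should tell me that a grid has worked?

The 100 kDa filter is the telling detail, because it retains immunoglobulins, fibrinogen and some albumin even after washing. That protein overlaps LDL in projection and obscures it, however plentiful it is. Judge grids by thin vitreous ice and discernible VLDL, which forms filled 30–80 nm spheres. Expect graininess, occasional small vesicles and only putative LDL. A 35 nm size exclusion column clears the background but depletes LDL too, so isolate LDL separately for sizing. The evidence is qualitative, and you can check it by comparing purified LDL in buffer and spiked into your retentate.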